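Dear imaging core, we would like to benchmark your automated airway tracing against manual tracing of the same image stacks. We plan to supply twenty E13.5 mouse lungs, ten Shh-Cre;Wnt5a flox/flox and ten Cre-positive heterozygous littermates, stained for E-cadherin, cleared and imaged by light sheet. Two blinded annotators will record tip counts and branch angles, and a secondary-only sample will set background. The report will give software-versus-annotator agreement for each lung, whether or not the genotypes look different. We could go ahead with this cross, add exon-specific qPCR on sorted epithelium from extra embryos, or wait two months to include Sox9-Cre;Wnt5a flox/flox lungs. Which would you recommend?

Your software and your annotators will be looking at the very same stacks, so staining, clearing, shrinkage and embryonic stage are shared within each comparison. Those factors may make one lung harder to trace than another, but that variation is part of what a benchmark should sample, and reporting agreement lung by lung will keep it visible.

The cross does carry a biological uncertainty. Shh-Cre acts in the epithelium, whereas much of the developing lung's Wnt5a is mesenchymal, so the conditional mutants could look quite like their littermates. Incomplete recombination could have the same effect. Either would matter if you were drawing conclusions about Wnt5a function, or needed a known phenotype as a positive control. Your reference, however, is the manual tracing, and a normal-looking mutant is still a valid test of it. At worst you would cover a narrower range of shapes, and the report would describe performance over that range. Loss of one Shh allele through the Cre insertion is shared by both groups and has no bearing on agreement anyway.

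Exon-specific qPCR would tell you how efficiently the exon was removed in other embryos, but no result would alter a tip count, an angle or your decision to trace these lungs. Sox9-Cre would change where and when deletion occurs, without guaranteeing a more demanding set of airways, so two months would buy an uncertain extension to a question you can already answer.

As for the comparison itself, people and software could both miss a dim tip, but your stated endpoint is agreement, and you aren't claiming perfect anatomical truth. E-cadherin outlines the epithelium you want to trace, the secondary-only sample establishes background, and E13.5 lungs are small enough to clear well and annotate by hand. Two blinded annotators also show how much humans disagree, which gives the software's discrepancies a sensible scale.

We recommend going ahead with the present cross, without the qPCR or the wait. Please send the twenty lungs when they are ready.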